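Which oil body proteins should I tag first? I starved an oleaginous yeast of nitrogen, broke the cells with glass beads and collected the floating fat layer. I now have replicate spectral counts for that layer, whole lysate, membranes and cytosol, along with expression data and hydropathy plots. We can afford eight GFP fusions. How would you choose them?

Best answer: A real, plentiful coat protein can show no enrichment over any control, possibly because contaminants dilute it while shed coat enters the other fractions. Let abundance alone qualify candidates. Divide counts by protein length, normalize to each sample's sum, and average the replicates. Tag mostly the top reproducible proteins, skipping obvious contaminants. Neither induction nor predicted anchors should overrule that order. If droplets stain intact and your known coat marker is abundant, its ratio should neither set a threshold nor disqualify the preparation. Support comes from limited algal work, so check fusions against a lipid stain.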